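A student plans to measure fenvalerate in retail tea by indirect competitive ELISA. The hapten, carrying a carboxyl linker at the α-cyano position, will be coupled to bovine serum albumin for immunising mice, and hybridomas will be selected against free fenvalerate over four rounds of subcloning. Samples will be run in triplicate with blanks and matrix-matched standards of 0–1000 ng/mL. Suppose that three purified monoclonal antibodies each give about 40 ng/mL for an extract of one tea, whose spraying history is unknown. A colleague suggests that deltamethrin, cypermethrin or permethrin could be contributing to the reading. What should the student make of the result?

I start with what the plate reports: less antibody binding to the coating antigen. Anything that occupies the antibody or hinders binding will read as fenvalerate.

Could other pyrethroids do that? All three share fenvalerate's phenoxybenzyl group, and deltamethrin and cypermethrin also share its cyano group. However, they carry a dihalovinyl cyclopropane where fenvalerate has a chlorophenyl and an isopropyl group. A linker at the α-cyano position leaves that distinctive end exposed, so I expect the antibodies to discriminate well. At a rough cross-reactivity of 1%, mimicking this result would take 4,000 ng/mL. Substantial interference would require either heavy residues or unexpectedly broad binding by all three antibodies, although they could be sibling clones.

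Tea polyphenols and extraction solvent could also suppress binding, but the matrix-matched standards largely account for that. If fenvalerate were absent, I would expect a signal near the matrix blank from each antibody.

I would therefore read this as about 40 ng/mL fenvalerate in the extract, without distinguishing it from its isomer esfenvalerate, and convert to mg/kg using the extraction and dilution factors. Competition curves with the three pyrethroids would document specificity cheaply, but those compounds are unlikely to explain the reading.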